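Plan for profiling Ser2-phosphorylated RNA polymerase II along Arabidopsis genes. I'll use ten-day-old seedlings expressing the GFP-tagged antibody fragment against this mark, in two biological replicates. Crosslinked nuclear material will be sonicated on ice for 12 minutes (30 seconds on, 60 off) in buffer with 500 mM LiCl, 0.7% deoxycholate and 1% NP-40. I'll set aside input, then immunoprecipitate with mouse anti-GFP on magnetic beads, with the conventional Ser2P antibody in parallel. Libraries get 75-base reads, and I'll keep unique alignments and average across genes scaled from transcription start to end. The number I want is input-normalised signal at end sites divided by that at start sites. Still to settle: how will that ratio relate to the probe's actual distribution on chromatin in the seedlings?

The ratio compares two regions with different chromatin, since start sites adjoin open promoters and may shear and sequence differently from gene ends. Could that, or background from the tag or antibody, manufacture an end-site peak? The input comes from the same sonicate, so fragmentation and mapping biases largely divide out. GFP has no sequence preference that would direct it to gene ends, and the high-salt, detergent-rich buffer discourages nonspecific sticking. Residual background should be fairly even or favour accessible promoters, which would reduce the ratio. A false peak would require background specifically concentrated at end sites, and nothing here suggests that. The parallel Ser2P antibody also checks the profile without relying on the tag.

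The ratio should therefore be a fair measure of the probe's average relative occupancy, somewhat compressed towards one by background and fragment-length smoothing. I expect it to exceed one, with low signal at start sites rising to a peak around the end sites. I'll proceed as planned and compare both replicates with the conventional antibody profile.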